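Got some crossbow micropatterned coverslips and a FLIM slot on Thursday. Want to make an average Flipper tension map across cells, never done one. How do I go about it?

Image single, well-spread cells at identical settings, align them by the pattern, and average their lifetime maps. Aim for 20 to 30 cells per condition.

1. If uncoated, coat with about 20 µg/ml fibronectin, adding far-red fibrinogen to show the pattern. Try seeding a spare coverslip before Thursday.

2. Seed roughly 10,000 cells per cm², rinse off unattached cells after 20 to 30 minutes, and allow three to five hours for spreading.

3. Stain with 1 µM Flipper-TR for 15 minutes in serum-free medium. Stagger coverslips, since the dye gradually internalises.

4. Excite at 488 nm and 20 MHz, collecting around 575 to 625 nm. Keep temperature, zoom and basal focus constant. Collect a few hundred photons or more per binned pixel, and save a pattern image for every cell.

5. Fit two exponentials, binning further if noisy, and export intensity-weighted mean lifetimes and counts.

6. Rotate and translate the pattern images into register in Fiji or Python, then apply those transforms to the maps. Without a labelled pattern, align cell outlines.

7. Set background and bright vesicles to NaN, since zeros drag the average down. Average cells equally, keeping pixels covered by most cells, and make a standard deviation map too.

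Expect the outer 1 to 2 µm to read high even without protrusion, probably because it includes unadhered membrane, so judge gradients further in. To isolate the actin-driven part, you can subtract an average map of cells arrested with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, which keep the rim.

Label the result as lifetime, because lipid composition also affects Flipper. If photons are scarce, pool decays into front, side and rear regions instead.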